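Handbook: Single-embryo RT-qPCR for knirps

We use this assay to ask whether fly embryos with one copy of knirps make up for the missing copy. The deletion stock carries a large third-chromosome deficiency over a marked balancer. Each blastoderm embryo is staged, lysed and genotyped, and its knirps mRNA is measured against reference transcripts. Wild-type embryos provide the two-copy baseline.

1. List the other deleted genes, flagging maternal functions. A heterozygous mother may lay altered eggs that raise even zygotic transcription, making partial compensation look complete.
2. Mate deficiency males to females of the wild-type control stock. This gives your main estimate, because test and control embryos share a maternal genotype.
3. Mate deficiency females to wild-type males in parallel, so that you can measure the parental effect.
4. Convert normalized Cq values to linear quantities, since Cq is logarithmic. For each direction, calculate R as the one-copy mean divided by the two-copy mean. The fraction of lost expression recovered is 2R − 1.
5. Bootstrap embryos to obtain intervals for both ratios and their difference. Replicate wells are not independent embryos.
6. If the directions agree within useful precision, direction matters little. Otherwise, report both and rely on the paternal deficiency, because extra embryos cannot remove a maternal bias.

Evidence for this effect is narrow. Your deficiency could raise expression, lower it or leave it alone, and step 3 tells you which.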